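A hasty reader might decide that a contact holding the protein vinculin shut is irrelevant, since weakening it yields no droplets with its partner, talin. In fact, a second contact keeps vinculin closed, and disrupting both allows droplets. Whenever either of two things can maintain a state, each conceals the other's importance.

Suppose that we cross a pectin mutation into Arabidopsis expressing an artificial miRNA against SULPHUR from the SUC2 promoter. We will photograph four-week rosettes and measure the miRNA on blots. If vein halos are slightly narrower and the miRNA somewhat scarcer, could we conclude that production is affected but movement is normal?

Again, one change is judged by an outcome with two possible supports. Spread through secondary plasmodesmata matches the weakened contact. Phloem delivery, entered mostly through primary plasmodesmata, matches the intact one, although here the masking is only probable. A substantial transport defect could thus be written off as low production.

We need not disable both routes, because we can relocate the source. Under the epidermal ATML1 promoter, the RNA must cross secondary plasmodesmata to bleach the blade. Look for partial regreening, ideally with target mRNA unchanged in the epidermis. Movement mutants can also have less miRNA, so divide its abundance in mesophyll by that in epidermis, and retain the candidate if this ratio is below the parent's.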